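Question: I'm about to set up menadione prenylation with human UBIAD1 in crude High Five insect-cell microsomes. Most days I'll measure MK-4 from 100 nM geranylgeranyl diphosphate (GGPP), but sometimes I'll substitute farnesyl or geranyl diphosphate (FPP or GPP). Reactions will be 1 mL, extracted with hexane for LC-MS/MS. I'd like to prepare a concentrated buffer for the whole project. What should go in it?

Best answer: One bottle serving several substrates commits them all to the same additives. Those usually get copied from assays of related enzymes, although an ingredient's benefit can depend on which substrate is reacting. Once it is in the stock, nobody varies it, so any harm stays hidden.

Most UbiA-family recipes would have you include magnesium. That could cost you signal in your everyday MK-4 assay, while healthy results with the shorter donors reassured you that the buffer was fine.

With UBIAD1 microsomes, the response to added Mg²⁺ can flip with the donor. GGPP gives the most product at zero addition, but FPP and GPP give more as you approach 30 mM. Nobody has established why, and other labs' experience varies, so try it on your own membranes.

Make the stock from Tris-HCl alone, to give 100 mM at pH 8.5, and add fresh DTT to 1 mM. Keep MgCl₂ in a separate bottle. Using 5 µg of protein and 100 nM deuterated menadione, run each donor with 0, 0.1, 1, 10 and 30 mM for three hours at 37 °C. Write the best level into that donor's recipe, and revisit both magnesium and pH for every new preparation, especially a purified or chelator-washed one.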